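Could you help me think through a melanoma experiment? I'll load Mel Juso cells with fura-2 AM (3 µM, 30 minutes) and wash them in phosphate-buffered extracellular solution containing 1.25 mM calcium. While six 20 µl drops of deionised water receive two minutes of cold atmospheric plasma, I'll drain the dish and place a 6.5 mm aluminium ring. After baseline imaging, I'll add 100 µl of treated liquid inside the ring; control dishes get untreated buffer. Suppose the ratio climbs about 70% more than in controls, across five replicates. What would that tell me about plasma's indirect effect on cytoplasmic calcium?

The obvious reading is that long-lived plasma products in the liquid raise cytoplasmic calcium. However, treated cells receive deionised water while controls receive buffer. With the dish drained, only a few microlitres remain inside the ring, so adding 100 µl causes a severe hypotonic shock. Swelling can release stored calcium and damage membranes, and unbuffered water also becomes acidic during plasma treatment. These effects could account for the whole difference.

Restore salts, calcium and pH with concentrated buffer after treatment, and handle untreated water identically, or simply compare treated with untreated buffer. As designed, the 70% increase cannot be attributed to plasma, because water alone could produce it.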